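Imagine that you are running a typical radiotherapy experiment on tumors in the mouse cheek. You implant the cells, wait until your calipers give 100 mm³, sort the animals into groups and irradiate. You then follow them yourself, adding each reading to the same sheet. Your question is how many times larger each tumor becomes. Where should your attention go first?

Look at the denominator. For irradiated P029 tumors followed this way, that 100 is often almost no tumor on CT, and calipers pick up only about 60% of the change CT sees. We don't know how widely that holds, so test your own model. Shuffle vehicle-injected mice with enrollment-stage mice. Have someone blind to status and past numbers measure them twice, reshuffling in between and recording zero when nothing is palpable. Enroll on those readings only if the groups separate reproducibly, and use imaging to supply or confirm any fold-change baseline.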